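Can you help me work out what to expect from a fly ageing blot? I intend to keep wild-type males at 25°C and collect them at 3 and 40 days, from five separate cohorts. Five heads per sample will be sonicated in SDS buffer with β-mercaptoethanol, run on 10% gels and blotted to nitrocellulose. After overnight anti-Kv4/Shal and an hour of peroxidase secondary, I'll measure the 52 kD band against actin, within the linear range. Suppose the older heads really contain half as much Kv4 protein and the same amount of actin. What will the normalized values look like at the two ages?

A misleading result with steady actin and linear signals would have to arise from something specific to the channel band. One candidate is extraction. Kv4 is a membrane protein, and if it formed SDS-resistant aggregates in older heads, some would run higher or remain in the well. Actin would not reveal this, and the decline would be exaggerated. However, turning a true ratio of 0.5 into 0.25 would require losing half the remaining channel selectively from old samples. Sonication in reducing SDS buffer is a strong extraction, and nothing here suggests an age-specific resistant pool that large. Losses of the same proportion at both ages cancel.

Another candidate is an unrelated protein detected near 52 kD, which would make the decline look smaller. It would need to supply a substantial part of the signal: a constant contaminant making up a fifth of the young band would only move the ratio to 0.6. Nothing suggests such cross-reactivity, and actin, at about 42 kD, resolves adequately on a 10% gel.

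The Kv4-to-actin ratio at 40 days should therefore be about half that at 3 days. With the young mean set to 1.0, the older samples should scatter around 0.5.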